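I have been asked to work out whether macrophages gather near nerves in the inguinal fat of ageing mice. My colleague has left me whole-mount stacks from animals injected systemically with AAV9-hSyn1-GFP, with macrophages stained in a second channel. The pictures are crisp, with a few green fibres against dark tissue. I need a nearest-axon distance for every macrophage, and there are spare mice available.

So few fibres under hSyn1 worries me. That vector can overlook tyrosine hydroxylase (TH) and CGRP axons here, although most local nerves contain synapsin, which would inflate my distances. Restaining with anti-GFP won't fill the holes. Reports from different labs conflict, so I'll check directly by staining for both markers and scoring their overlap with GFP. For the spare mice I'll use AAV9-EF1α, which captures both types with less stray expression than CAG, and repeat that check. I'll get nerve identity from counterstains, or Cre if necessary, before calculating any distances.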